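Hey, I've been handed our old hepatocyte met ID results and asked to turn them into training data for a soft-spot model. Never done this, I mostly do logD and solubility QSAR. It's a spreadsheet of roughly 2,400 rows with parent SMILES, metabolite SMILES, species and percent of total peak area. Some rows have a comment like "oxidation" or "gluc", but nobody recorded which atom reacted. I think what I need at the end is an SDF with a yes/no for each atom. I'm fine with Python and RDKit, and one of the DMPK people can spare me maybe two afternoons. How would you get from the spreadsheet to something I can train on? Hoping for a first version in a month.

I'd derive the labels by comparing each parent with its metabolite, and spend the DMPK time on the doubtful cases. A month is realistic.

In week one, standardise salts, charges and tautomers, count unique parents (your real dataset size), and classify rows by formula change, checking against the comments. Start with human if there's enough. Use the first DMPK afternoon to agree conventions, such as labelling the carbon in N-dealkylation, and ask which structures were really established. Mass spectrometry often only localises a region, so a drawn position may be a guess.

In week two, use RDKit's FindMCS to locate changed atoms, or apply reaction SMARTS to the parent and see which reproduces the metabolite, which works better for cleavages. If you'd prefer a ready-made atom mapper, choose LocalMapper over RXNMapper, which can mark extra sites on rows like yours, probably because the added oxygen or glucuronide has no source in the record. Set aside multistep and ambiguous rows. Merge to one record per parent and species, and label symmetry-equivalent atoms alike. Start by calling sites above about 5% of metabolite peak area positive, keeping the raw values. Mask uncertain and minor sites rather than calling them no, and drop parents with negligible turnover.

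Spend the second afternoon reviewing about 50 random highlighted structures plus the awkward ones, then write the SDF with labels as atom property lists.

Finally, train a random forest on atom descriptors, split by scaffold and never by atom, and score how often a true site ranks in the top two. Compare against SMARTCyp for the oxidations.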